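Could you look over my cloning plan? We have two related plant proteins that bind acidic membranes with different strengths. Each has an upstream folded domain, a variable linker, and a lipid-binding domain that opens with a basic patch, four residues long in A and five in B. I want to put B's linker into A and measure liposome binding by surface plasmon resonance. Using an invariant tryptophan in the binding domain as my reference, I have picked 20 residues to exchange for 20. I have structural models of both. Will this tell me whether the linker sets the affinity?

Move the downstream cut before you order anything. If the patches end at the same distance from your tryptophan, counting backward puts the first of B's five basic residues opposite the last residue of A's linker. Your insert would carry it along and enlarge A's patch. That alone could alter binding to acidic lipids, and you would credit the linker. An automatic alignment can make the same assignment.

Here is how I would proceed.

1. Superimpose the upstream domains in your models. Begin the exchange just after their last structurally equivalent residue.
2. Mark the complete run of arginines and lysines in each protein separately, including any that precede the annotated binding domain. This is the step that matters most.
3. Match the patches at their first and last residues, placing a one-residue gap inside A's. The gap exists only in the alignment.
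4. Take B's sequence up to the residue just before its patch, and continue from the first residue of A's patch. You will probably be replacing 20 residues with 19. Accept the shorter protein.
5. Translate the assembled design and read through both joins. The patch must have A's exact sequence, length and charge, with nothing from B extending it.
6. If reasonable alignments still disagree about that residue, make constructs with and without it. A third with a neutral residue in its place helps separate charge from spacing.
7. Run the variants alongside wild-type A at matched concentrations, using the same liposome preparation. Assign to the linker only the change in binding that the variants share.

This precaution rests on one pair of mouse transcription factors, where a single arginine apparently separated partial activity from none. Whether charge or spacing was responsible is unsettled. The effect on membrane binding may be quite different, and your variants will show how large it is.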